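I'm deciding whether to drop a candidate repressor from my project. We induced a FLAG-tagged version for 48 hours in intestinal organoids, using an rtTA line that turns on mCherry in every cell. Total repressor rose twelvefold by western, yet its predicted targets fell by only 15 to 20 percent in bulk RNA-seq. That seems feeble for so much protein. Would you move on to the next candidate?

First count the cells that contain it. Complete repression in a fifth of them could produce your result, and uniform mCherry doesn't guarantee uniform repressor. I can't predict whether that happened here.

Stain FLAG in uninduced organoids and ones induced exactly as before. Count all Hoechst-stained nuclei and find the proportion, f, above the uninduced signal. If everything shifts together, repression really is modest. Otherwise, divide the bulk percentage drop by f to estimate repression within responders, assuming similar cells and unaffected neighbors. Base your decision on that figure.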